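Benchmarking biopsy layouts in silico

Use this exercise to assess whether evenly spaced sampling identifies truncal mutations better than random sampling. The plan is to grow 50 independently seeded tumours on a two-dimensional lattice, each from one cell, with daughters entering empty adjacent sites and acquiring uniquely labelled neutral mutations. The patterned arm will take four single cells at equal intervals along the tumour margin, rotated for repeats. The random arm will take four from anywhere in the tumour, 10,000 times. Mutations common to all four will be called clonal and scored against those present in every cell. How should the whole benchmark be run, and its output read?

Growth into empty neighbouring sites keeps relatives together, producing roughly radial sectors. Four cells share exactly the mutations carried by their most recent common ancestor, so truncal mutations are never missed, and false calls arise only when all four belong to one subclone.

Could using edge cells itself favour the patterned arm? They have undergone more divisions, but their extra late mutations are local and drop out of the four-way intersection. Sampling only the margin also misses early lineages trapped inside, which would, if anything, handicap that arm. An advantage therefore reflects placing samples far apart, in different sectors.

Grow all 50 tumours to the same size and record each true truncal set. For every draw or rotation, count the false clonal mutations and note whether the call is exactly right. Average within each tumour, then report the paired difference between arms with a confidence interval, using the 50 tumours as replicates. Fewer false calls in the patterned arm means that this layout identifies truncal mutations better under the model.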